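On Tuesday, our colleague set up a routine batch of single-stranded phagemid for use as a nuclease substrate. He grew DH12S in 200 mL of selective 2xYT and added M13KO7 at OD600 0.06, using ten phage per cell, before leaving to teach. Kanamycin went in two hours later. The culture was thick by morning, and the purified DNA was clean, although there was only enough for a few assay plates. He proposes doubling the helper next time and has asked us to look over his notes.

The change most likely to help is a later infection. Ten phage per cell already reaches nearly every cell, so doubling the dose would waste stock. What he lacked was cells, since the flask held a tenth as many as it would at OD600 0.6. In DH12S with M13KO7, that starting number governs the harvest, and a thick morning culture says little about production. Waiting should improve his yield severalfold.

He should let the same volume reach about 0.6 and use a multiplicity of 3–5. Multiplying 3 by 0.6, by 8 × 10⁸ and by 200 mL gives approximately 3 × 10¹¹ pfu. After 30 stationary minutes and 90 shaken minutes, he should add kanamycin at 75 µg/mL and continue overnight. He should not stretch the infected batch with fresh broth, which risks losing the yield entirely. For more DNA, he should grow additional flasks.

This pattern has not held in every laboratory. He can verify it by infecting small cultures at both densities with equal multiplicity, then comparing digested particles from 1 mL of each on agarose.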